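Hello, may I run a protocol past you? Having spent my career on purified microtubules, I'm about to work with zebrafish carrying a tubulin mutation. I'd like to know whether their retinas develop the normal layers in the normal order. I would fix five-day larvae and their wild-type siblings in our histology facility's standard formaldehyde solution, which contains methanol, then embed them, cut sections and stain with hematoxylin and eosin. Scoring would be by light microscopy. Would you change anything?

I would keep your plan. With purified microtubules, 1% formaldehyde disrupts the assemblies within 10 minutes, which matters when you want their native dimensions from solution scattering. You will be scoring the arrangement of cell layers, and that kind of tissue architecture does not depend on proteins retaining their native size or shape.

Process mutants and siblings together on the facility's normal schedule. Cut comparable sections through the optic nerve, stain them, and score the layers without knowing the genotype. Go ahead with the standard fixative.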